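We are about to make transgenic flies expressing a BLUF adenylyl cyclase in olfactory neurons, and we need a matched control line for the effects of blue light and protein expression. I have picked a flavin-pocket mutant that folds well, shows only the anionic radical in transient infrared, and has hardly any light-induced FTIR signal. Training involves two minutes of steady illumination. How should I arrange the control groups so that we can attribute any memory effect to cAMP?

Test the mutant's cyclase activity under two minutes of steady light before making the control line. Your design assumes that it makes no cAMP, and neither spectrum establishes that. A signaling state too rare to detect after a flash can pile up during training, while protein that is active in darkness drops out of a difference FTIR spectrum. An active control could lead you to dismiss a real cAMP effect.

Measure absolute light and dark rates beside wild type at several ATP concentrations, including cellular levels. Fit v = kcat[E][S]/(KM + [S]) and compare kcat, KM and their ratio. Also check the visible flavin band during illumination, treating even a slight red shift as a warning. Such hidden activity is sparsely documented, but checking costs far less than remaking flies.

If both rates are negligible, use the mutant. Otherwise, disable the catalytic site and verify that construct in the same way. Then train active-enzyme, inactive-enzyme and driver-only flies, each with and without light.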